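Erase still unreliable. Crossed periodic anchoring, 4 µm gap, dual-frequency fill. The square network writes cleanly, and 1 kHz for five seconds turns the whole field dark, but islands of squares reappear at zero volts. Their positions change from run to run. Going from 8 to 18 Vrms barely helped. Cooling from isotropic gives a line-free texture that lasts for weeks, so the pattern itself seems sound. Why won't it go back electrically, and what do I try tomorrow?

Most likely the grid survives the pulse. Dark only means the bulk is vertical, and an energy barrier lets remnants persist and reseed the squares. Wandering islands argue against fixed damage.

Tomorrow, sweep down through the crossover frequency, where strong director fluctuations can break up the lines. Find where the field's aligning effect reverses at your working temperature, and bracket it generously. For a 1.7 kHz crossover, sweep from 5 to 1 kHz at 8 Vrms over tens of seconds, hold until dark and line-free, then switch off. The best speed is uncertain, so film it, and go slower or raise the voltage if lines survive.

If islands persist, try low-frequency holds of 30 and 300 seconds, a 60 second ramp down against backflow (pausing around 2 to 4 Vrms if loops shrink), or warming 10 °C, which raises the crossover. Repeat each condition five times, rewriting between trials, and inspect at zero volts, also without polarizers. Keep the isotropic reset as your fallback.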